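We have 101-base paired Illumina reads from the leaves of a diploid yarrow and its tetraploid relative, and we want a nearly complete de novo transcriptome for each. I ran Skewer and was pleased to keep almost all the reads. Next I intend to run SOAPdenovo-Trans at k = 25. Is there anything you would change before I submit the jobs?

Yes, redo the cleaning. Light trimming slightly helps Trinity and Trans-ABySS, but it can roughly halve BUSCO gene recovery with your assembler at k = 25. Run Rcorrector on the raw reads, saving the originals for variant analysis. Follow with Trimmomatic, using adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if nearly a quarter of the reads drop out. With those reads, also try k = 21 and multiple k-mers, where SOAPdenovo-Trans can rival or surpass Trinity. Rankings vary between labs, so run Trinity on your yarrow too and compare BUSCO completeness.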